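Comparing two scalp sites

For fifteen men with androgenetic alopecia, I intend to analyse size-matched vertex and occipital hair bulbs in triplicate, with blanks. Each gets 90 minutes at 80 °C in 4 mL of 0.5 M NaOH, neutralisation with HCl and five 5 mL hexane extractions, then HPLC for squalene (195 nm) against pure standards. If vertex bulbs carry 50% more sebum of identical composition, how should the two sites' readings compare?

The vertex bulbs should give about 1.5 times the squalene reading of the occipital bulbs, after blank subtraction and within the calibrated range. Sebum of identical composition has the same fraction of squalene, so 50% more sebum means 50% more squalene entering the procedure.

The step that might seem to threaten this is the hot alkali, since squalene has six double bonds and can oxidise. However, it is a hydrocarbon with no ester bonds to hydrolyse, and alkaline digestion is a standard way of separating it from saponifiable fats. The treatment breaks down the hair and hydrolyses triglycerides while leaving squalene largely intact. After neutralisation, squalene strongly favours hexane over water, so five extractions should recover nearly all of it. The tiny amount of lipid on a bulb is far too little to saturate 25 mL of solvent.

Any modest oxidation or handling loss should remove a similar fraction at both sites, because the bulbs are matched in size and treated alike. For example, if recovery were 80%, true amounts of 100 and 150 units would read as 80 and 120. Calibration against pure standards would then slightly understate both amounts, but the ratio would still be 1.5.

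Squalene absorbs well at 195 nm through its isolated double bonds. Other lipids absorb there too, but squalene is strongly retained on a reversed-phase column and separates readily from fatty acids, while the blanks account for reagent background. Its peak area should therefore be proportional to its amount.

Individual bulbs will vary, partly because plucking brings out different amounts of adhering material. Average the triplicates at each site and compare the sites within each man, giving fifteen pairs. Those vertex-to-occipital ratios should scatter around 1.5.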